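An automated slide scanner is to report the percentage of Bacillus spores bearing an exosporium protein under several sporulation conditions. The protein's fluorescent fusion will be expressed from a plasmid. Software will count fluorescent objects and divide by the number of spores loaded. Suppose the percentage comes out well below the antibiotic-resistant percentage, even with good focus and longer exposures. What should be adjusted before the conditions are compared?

**Likely source.** Look at the construct first. Plasmid-borne exosporium fusions leave some spores dark even when nearly all keep the marker, and bench experience puts the dark share as often substantial. This is known for C-terminal CotY and ExsY fusions in Bacillus anthracis Sterne sporulated on agar, and is worth checking in other species. The mechanism is unknown. Resistance shows that a viable spore has the marker, but labeling depends on the mother cell, so the two percentages need not agree.

**Diagnosis.**

1. Have the scanner find spores in brightfield and measure fluorescence within those outlines. Finding objects by fluorescence hides the dark ones.

2. Set the threshold with untagged spores and score at least a few hundred spores.

3. Plate the same batch without antibiotic and patch colonies onto selective plates.

4. Compare the results. Nearly complete labeling on recount clears the plasmid. Equal dark and drug-sensitive fractions call for better plasmid maintenance. Dark spores clearly outnumbering sensitive ones call for integration.

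**Correction.**

5. Put one copy of the fusion at a neutral chromosomal site, such as the amylase locus. This is the main fix, giving weaker fluorescence on most spores. For ExsY-mCherry at amyS in Sterne, expect roughly nine in ten or more.

6. Preserve the native promoter and ribosome binding site, since substituting those of a related protein can change localization.

7. Reset the exposure for the dimmer signal and rescan the untagged control.

8. Report the labeled fraction p among n spores with standard error sqrt(p(1 − p)/n), using independent preparations for each condition.

9. Test the fusion in a deletion mutant alongside the untagged gene, because reaching the right location does not prove function.

A dark excess that survives the brightfield recount should not be read as natural variation. Rebuild the strain with one integrated copy, and compare conditions using its direct counts.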